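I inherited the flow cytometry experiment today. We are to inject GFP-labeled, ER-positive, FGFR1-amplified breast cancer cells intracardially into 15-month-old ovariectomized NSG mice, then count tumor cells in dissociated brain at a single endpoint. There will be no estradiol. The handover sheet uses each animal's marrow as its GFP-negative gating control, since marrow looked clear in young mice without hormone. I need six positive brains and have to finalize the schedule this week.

Tumor counts reflect the host's age as well as the cells' hormone requirements. Old mice can support ER-positive metastases outside and inside the brain with no supplement and no ovaries. Clear marrow in young animals therefore gives me no assurance here. If I gate on marrow containing tumor, I could discard real positives.

My biggest change is to assume systemic disease in nearly every injected mouse. Negative tissue will come from uninjected, age-matched animals. I will collect marrow, liver, lungs and other suspect organs individually to find out where the cells grow. A terminal assay gives no warning of illness, so I also need regular clinical checks and humane endpoints for body burden. I will reserve several months for brain outgrowth but arrange cytometer access for early collections.

Can I follow them while alive? With a luciferase version in the pilot, I could check head and body separately for signals climbing above tumor-free background. Dissociation destroys location, so some extra brains must go to spaced sections for blinded parenchymal counts.

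To attribute anything to age, I need young ovariectomized groups with and without estradiol. An intact aged group will show whether ovaries matter.

For numbers, I divide the affected survivors wanted by survival times incidence among survivors. Losing about a third to age suggests 6/(0.65 × 0.8), or twelve mice. That only meets my target on average, so I want spares. These guesses lean mostly on one line, and my pilot must replace them and check tolerance of any drug we add.

If we move on to FGFR1 knockdown, I will count body sites in every host, because an apparently brain-specific effect can become systemic with age. I will describe positive results as growth without supplementation, since these mice can still make estrogen outside the ovaries.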